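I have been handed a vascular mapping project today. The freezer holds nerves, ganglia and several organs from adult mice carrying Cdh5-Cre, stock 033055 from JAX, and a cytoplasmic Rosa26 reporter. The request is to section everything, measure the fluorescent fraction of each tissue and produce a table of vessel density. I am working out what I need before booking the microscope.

My table only works if fluorescence means vessel, and with this stock I cannot assume that. I should expect nearly every lumbar dorsal root and nodose neuron to glow. Their precursors probably use the Cdh5 promoter briefly, and the excision lasts for life. Cell bodies would inflate my ganglion values, while axons could pass for fine vessels elsewhere.

So my main need is an endothelial antibody. I will measure only stained structures with a tubular shape.

I also need NeuN, since the evidence covers just one allele and mine could differ. I will count labeled neurons over total neurons in several untreated adults, sampling dorsal root ganglia and those supplying our organs. Sympathetic ganglia get their own column, because stellate neurons should be dark. Vessels will show that the reporter works, and reporter-negative littermates will set the background.

If anyone later wants to manipulate these vessels, I will ask for a parallel Tie2-Cre cross with endothelial activity confirmed. It also reaches blood cells, but spares dorsal root ganglion neurons.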